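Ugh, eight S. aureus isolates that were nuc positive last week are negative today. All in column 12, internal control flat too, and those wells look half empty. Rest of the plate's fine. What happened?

Most likely the seal lifted along that edge and column 12 evaporated during cycling. With the internal control flat too, those eight results are invalid, so there's no reason to doubt last week's calls.

The other possibility is that the wells were underfilled, because the master mix ran short at the last column or the multichannel drew air. Look at the plate before binning it. Loose or wrinkled film, or dried rings in the wells, points to evaporation, while a tight seal suggests short filling.

Rerun the same eight extracts in the middle of a new plate with fresh mix, a positive control and a blank. Make 10% extra mix, press the film down with an applicator, especially at the edges and corners, and spin briefly. Check the levels before and after cycling, which will also settle the cause if it recurs. Keep the old plate out of your setup area, as a loose seal can leak amplicon.

If that edge dries out again, try another batch of film and have the heated lid checked, leaving column 12 unused meanwhile. If the repeat wells stay full but their internal controls still fail, test a 1:10 dilution or re-extract.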